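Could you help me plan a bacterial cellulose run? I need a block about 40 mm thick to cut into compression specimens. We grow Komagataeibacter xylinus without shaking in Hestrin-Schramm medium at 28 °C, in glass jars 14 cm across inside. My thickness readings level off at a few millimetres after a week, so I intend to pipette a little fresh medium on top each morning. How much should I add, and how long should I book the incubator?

Book about seven weeks, and anchor the pellicle from the start. A floating pellicle grows heavier until even a 1 mm feed submerges it. Another then forms above it, and you end up with loose sheets.

1. Hang woven stainless steel mesh from the rim, rigid and level. Choose openings near 1 mm, because cellulose must grow into them. At about 0.2 mm it fails to attach, while at 2 mm it grips so hard that you lose more at harvest.
2. Add inoculated medium until the meniscus meets the mesh, and let the first pellicle form within it.
3. Feed about 1 mm daily from above, leaving the mesh in place. The volume in millilitres is 0.1 times the area in square centimetres, so your 154 cm² jars need about 15 mL.
4. Measure daily, expecting slightly under 1 mm of growth, and allow headroom for the whole block. If liquid gaps appear, check attachment first, then reduce the feed if pooling persists.
5. Peel, wash and cut the block vertically. Bonded laminations are normal, but nothing should slide apart.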